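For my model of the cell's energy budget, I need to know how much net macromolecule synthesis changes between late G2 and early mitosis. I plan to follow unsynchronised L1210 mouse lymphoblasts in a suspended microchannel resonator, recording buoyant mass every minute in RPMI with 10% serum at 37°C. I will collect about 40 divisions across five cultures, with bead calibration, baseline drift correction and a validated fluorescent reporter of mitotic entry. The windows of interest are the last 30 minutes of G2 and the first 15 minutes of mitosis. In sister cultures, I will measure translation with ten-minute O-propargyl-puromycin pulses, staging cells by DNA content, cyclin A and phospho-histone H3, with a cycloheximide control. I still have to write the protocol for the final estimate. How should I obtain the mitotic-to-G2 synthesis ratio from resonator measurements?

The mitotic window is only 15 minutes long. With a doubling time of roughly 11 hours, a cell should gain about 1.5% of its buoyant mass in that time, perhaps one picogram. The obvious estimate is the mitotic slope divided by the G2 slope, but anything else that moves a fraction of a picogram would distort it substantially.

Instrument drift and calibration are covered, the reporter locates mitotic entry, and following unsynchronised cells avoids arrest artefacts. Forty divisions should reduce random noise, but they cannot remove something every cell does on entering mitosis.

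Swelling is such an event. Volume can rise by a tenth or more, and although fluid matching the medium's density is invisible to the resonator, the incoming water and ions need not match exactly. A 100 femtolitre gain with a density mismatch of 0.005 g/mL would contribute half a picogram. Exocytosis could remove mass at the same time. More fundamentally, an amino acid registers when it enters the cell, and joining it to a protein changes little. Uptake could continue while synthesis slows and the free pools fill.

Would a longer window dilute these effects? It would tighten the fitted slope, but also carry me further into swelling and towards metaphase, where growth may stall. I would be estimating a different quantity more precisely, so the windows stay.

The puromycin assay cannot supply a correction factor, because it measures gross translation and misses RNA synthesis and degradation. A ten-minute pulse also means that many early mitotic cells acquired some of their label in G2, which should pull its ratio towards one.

Even so, it can compare treated and untreated cells at the same stage, which suggests a better question. Does the mitotic slope change if I stop the swelling while translation carries on? If it does, the untreated ratio probably includes solutes that the cell never had to synthesise.

My estimate will therefore come from cells weighed with the ion uptake behind swelling inhibited. EIPA blocks the sodium and proton exchanger, and an empirical starting point is 10 µM, present continuously from one to four hours before mitosis. I will fit both windows, normalise each slope to its mean mass, and average the individual ratios of mitosis to G2 within each culture. Vehicle recordings will show how much swelling contributed.

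The drug must demonstrably suppress the volume increase, and it must leave puromycin incorporation unchanged at both stages. If both conditions hold, the inhibited ratio goes into the energy model as my best proxy for net synthesis, with secretion and changes in free amino acid pools stated as remaining limits.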